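Delete part of a promoter, watch its reporter signal fall in cotton seedlings, and you might announce an element needed for everyday expression. But the Agrobacterium that delivered the reporter also activates wound genes. You may merely have removed an element that responds to infection. The general difficulty is that the procedure helps to create the state you observe.

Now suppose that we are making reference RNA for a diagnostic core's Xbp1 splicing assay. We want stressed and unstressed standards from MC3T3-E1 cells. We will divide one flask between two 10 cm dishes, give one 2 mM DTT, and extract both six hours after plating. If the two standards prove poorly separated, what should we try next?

Notice that our negative standard has had something done to it. Cells cannot tell preparation from treatment, and may answer either with a stress programme. Plating is our inoculation, and splicing is our wound response. The negative will read high, and we might blame the primers or, worse, adopt that level as normal and overlook mild stress in later samples.

So change the calendar first. Ordinary passaging makes MC3T3-E1 cells splice Xbp1 substantially, and six hours is about the peak. Swapping trypsin for EDTA won't cure it, since the response follows attachment and spreading. By 24 hours it has returned to baseline. Seed both dishes, wait at least that long, then give one its six hours of DTT and extract both together while they are still subconfluent.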